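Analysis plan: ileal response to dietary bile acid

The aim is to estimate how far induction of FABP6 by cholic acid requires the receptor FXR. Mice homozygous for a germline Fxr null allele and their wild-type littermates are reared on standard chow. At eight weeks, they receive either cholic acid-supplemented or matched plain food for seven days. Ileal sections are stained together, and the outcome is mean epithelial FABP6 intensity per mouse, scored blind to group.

Genotypes will be compared directly. Withholding a ligand until after deletion matters when a receptor has had time to induce its target, because that expression can linger and pass for independence. These null mice have never had functional FXR, so none of their staining can be left over from its earlier activity, and no depletion phase is needed.

We will fit genotype, diet and their interaction, accounting for cage. Induction will be the supplemented mean minus the plain-food mean. Dependence will be reported as 1 − (null induction / wild-type induction), with its confidence interval.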